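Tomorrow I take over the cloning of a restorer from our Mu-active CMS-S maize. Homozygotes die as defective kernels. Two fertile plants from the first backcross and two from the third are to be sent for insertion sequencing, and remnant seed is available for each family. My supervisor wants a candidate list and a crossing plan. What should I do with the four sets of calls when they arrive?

Every one of these plants ought to have the tag, yet I mustn't make that a condition. The causal insertion is sometimes undetected in one fertile relative, and noncarriers do turn up occasionally in early backcrosses of Mu stocks. A newly arisen restorer is one possible explanation, with little direct support. Any given blank might just be missed detection or a swapped tube.

I'll list full matches at the top and three-plant matches beneath them, and work downward. Before interpreting a blank, I'll repeat it by PCR with controls. Any fertile plant that stays negative goes into the crossing plan with a CMS-S carrier as its partner. An ear of normal kernels points to another restorer and leaves my candidate standing. An ear with about half defective kernels indicates the same locus, sending me after a linked gene or another lesion in the candidate.

Linked insertions will need recombinants, with pollen scored on several plants per class. I'll give my supervisor both tiers and reserve nursery rows for independent alleles, which must restore fertility and fail to complement the kernel defect.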